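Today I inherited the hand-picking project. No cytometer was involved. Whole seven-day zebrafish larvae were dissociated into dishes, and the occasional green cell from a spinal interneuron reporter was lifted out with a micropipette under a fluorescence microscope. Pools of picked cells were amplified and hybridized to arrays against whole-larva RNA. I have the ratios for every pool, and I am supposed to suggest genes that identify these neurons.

Picking by eye tells me that each cell glowed. An autofluorescent pancreatic cell, or one with slight reporter activity, could meet that standard too, and pooling would hide it. Repeated pools would repeat the mistake.

Would a few matter? For a transcript exclusive to one cell type, I expect about (s·x + b)/(r·x + b), where s and r are that type's RNA shares in the pool and the larva, x is its expression, and b is array background. Huge x carries digestive enzymes almost to s/r, while a scarce neuronal transcription factor barely clears background. So the largest ratios could belong to the wrong cells.

I will assign the leading genes to tissues, look for a single-organ block, and mark whatever varies with it between pools. Then I will find the known interneuron-restricted genes and read at least that far down. Candidates from across that stretch go to in situ hybridization in intact larvae. I won't count qPCR on leftover pool RNA as confirmation, because it contains whatever was picked.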